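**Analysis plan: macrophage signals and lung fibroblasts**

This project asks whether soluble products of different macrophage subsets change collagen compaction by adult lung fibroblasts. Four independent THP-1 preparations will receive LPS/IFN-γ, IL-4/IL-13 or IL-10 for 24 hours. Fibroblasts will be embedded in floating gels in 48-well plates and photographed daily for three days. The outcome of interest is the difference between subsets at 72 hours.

**Exposure.** We will profile supernatants covering hours 0–24 and, after replacement, hours 24–48. Relying on the second alone risks a false negative, because replacement strips out early M1 products such as TNF-α, IL-1β and IL-18. The first carries inducers that can change compaction directly. If the distinguishing factors decline, each subset will be represented by an inducer-free recombinant cocktail at its mean 0–24 hour concentrations.

**Groups.** Gels will receive unconditioned medium, early supernatant, inducers held cell-free in the incubator for 24 hours, cocktail, or cocktail plus those inducers. Serum will be matched, with 2.5% as the main cocktail condition and 10% as a secondary one.

**Validation and analysis.** Percentage compaction is 100 × (1 − area/initial area). Cocktail plus inducers must track early supernatant before we interpret any subset contrast. Failure will trigger a search for omitted factors or dosing errors. After validation, we will compare cocktails alone.

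**Scope.** Inference extends only to the proteins supplied. The supporting evidence is slim and concerns dermal fibroblasts, so we assume no direction of effect.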